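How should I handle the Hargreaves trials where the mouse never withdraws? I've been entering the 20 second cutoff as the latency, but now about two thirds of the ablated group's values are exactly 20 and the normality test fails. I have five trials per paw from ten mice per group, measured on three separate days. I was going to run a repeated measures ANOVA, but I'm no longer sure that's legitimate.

Keep those trials, but treat them as right-censored, meaning that the latency was at least 20 seconds. I wouldn't use the ANOVA, because the ceiling distorts both means and variances, and no transformation will fix that.

1. Keep 20 in the latency column and add a column recording whether the mouse withdrew. Exclude only technical failures, such as walking off the beam.
2. For the main analysis, calculate each mouse's proportion of trials with a withdrawal, pooling paws and days if they are simply repeats. Compare groups with an exact Mann-Whitney or permutation test that handles ties. Your n is ten per group.
3. Plot each mouse's proportion and median latency, with the cutoff marked. Report medians at the ceiling as "at least 20 s".
4. If day or paw matters, or you want to use the full timing information, fit a mixed-effects Cox model with group, day and paw as predictors and mouse as a random effect (coxme in R). Mixed-effects logistic regression is an alternative if you only care whether they responded.

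Choose the main test before comparing p values, and don't raise the cutoff, since these mice can burn without withdrawing. Frequent failure to respond is just what you would expect from successful ablation of heat nociceptors.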